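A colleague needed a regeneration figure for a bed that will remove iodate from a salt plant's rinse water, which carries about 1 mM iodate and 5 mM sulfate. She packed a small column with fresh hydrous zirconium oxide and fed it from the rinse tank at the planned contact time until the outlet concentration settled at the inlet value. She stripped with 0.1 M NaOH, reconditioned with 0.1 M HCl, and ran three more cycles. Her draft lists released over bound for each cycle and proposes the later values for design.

The question for a reviewer is whether the loading represents service. Recovery tends to be underestimated when a column is saturated with concentrated iodate alone, because that leaves a resistant residue which is largely missing after dilute loading with sulfate. Here the feed came from the rinse tank. Its iodate, sulfate and pH were the plant's own, so the ratios can be used as they stand.

What remains is the ordinary arithmetic check. Uptake per gram is Σ(C₀ − C)ΔV/m, with inlet concentration C₀, outlet concentration C, fraction volume ΔV and bed mass m. Any fractions above the inlet concentration count against the total. Recovery is the iodate stripped per gram divided by that uptake.

Values close to complete recovery would be reasonable for this water, and no allowance for permanent binding needs to be subtracted from them. She has already kept the first cycle distinct, which is sensible because it can be lower. The design should go ahead on her later cycles.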